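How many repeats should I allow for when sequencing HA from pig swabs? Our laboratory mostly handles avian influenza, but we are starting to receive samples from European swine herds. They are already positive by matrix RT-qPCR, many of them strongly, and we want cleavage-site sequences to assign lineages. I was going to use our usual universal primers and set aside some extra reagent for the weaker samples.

Best answer: Spend that money on primers. Avian-validated universal pairs can miss most European swine swabs, however strong, probably through mismatches that repeats cannot fix. From recent regional alignments, design one pair each for avian-like H1, human-like H1, pandemic H1 and H3. Span 180–230 bases across the cleavage site, keeping degeneracy low and 3′ ends well matched. Pool them at 0.2 µM per primer in one-step RT-PCR and sequence the purified product. Overall recovery may approach three quarters, but evidence is sparse, so try each lineage first.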